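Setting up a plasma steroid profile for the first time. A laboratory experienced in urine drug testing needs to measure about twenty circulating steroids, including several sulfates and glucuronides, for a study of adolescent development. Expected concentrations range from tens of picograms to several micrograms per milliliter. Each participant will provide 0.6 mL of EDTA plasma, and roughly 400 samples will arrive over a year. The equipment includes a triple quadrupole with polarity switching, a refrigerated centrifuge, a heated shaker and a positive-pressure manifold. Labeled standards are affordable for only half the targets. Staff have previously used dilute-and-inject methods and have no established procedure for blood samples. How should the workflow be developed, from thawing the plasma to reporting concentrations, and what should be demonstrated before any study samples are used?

I would develop one SPE extraction with two injections, concentrated for trace steroids and diluted for abundant conjugates. Dilute-and-inject will not reach your lowest targets.

- Thaw, mix and spin the plasma. Equilibrate 250 µL with labeled standards for 20 minutes, leaving enough for one repeat.
- To help release protein-bound steroids, shake with 5 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2 for 15 minutes at 37 °C. The gain may vary, so check it against undigested pooled plasma. Using phosphoric acid instead can lower recovery.
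- Precipitate with 750 µL of cold methanol, centrifuge and dilute below 15% methanol.
- Load onto conditioned 30 mg polymeric reversed-phase SPE, wash with 10% methanol and elute with methanol. Keep conjugates intact.
- Dry under nitrogen at 40 °C, redissolve in 100 µL of 40% methanol and dilute a portion about fiftyfold.
- Separate isomers on C18 using water and methanol with 0.2 mM ammonium fluoride, switching polarity.
- Calibrate in stripped plasma. Prioritize labels for trace and key analytes, covering each conjugate class.

Before using study samples, demonstrate accuracy and precision within 15% (20% at the quantification limit) over three runs, plus selectivity, recovery, carryover, dilution integrity and stability. Test matrix effects in at least six donors, especially for targets without their own label.

Try child-range plasma early, because estradiol and DHT may need derivatization or a separate method. Standardize morning collection, run three QC levels per batch and flag results below the quantification limit rather than reporting zero.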